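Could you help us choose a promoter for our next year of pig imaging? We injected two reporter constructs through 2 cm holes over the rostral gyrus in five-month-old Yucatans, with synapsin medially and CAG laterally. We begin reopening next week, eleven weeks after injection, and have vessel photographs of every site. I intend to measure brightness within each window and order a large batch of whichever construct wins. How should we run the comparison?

First make sure both constructs are in view. Skull remodeling in pigs this young tends to bury lateral cortex, so CAG could lose simply by lying under bone. Locate each site from your vessel photographs. Where the landmarks pass beneath the rim, extend the hole laterally and resecure any covering disk before measuring. Treat unreachable sites as missing data, never as zero brightness.

The shift is poorly characterized, so record rim distances as you go. In further animals, put both constructs medially, alternating their front-to-back order. Base your purchase on fully exposed sites.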